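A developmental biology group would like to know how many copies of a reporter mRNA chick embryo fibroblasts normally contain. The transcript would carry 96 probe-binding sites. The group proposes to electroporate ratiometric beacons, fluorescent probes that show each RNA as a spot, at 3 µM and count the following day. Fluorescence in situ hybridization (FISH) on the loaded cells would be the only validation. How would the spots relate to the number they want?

Spots equal normal abundance multiplied by the effect of loading and by detection efficiency. FISH on loaded cells shares the first two factors, so it tests only the third.

Loading can matter. In human HT1080 cells with a 96-site reporter, 1.6–4.8 µM beacon raises mRNA and protein at 24 hours, although a similar Chinese hamster ovary reporter shows no rise. If chick cells respond like HT1080, both counts would reflect inflated expression. Each factor therefore needs its own measurement.

For detection, titrate 0.05–4.8 µM, fix at 5 hours and match beacon spots to coding-region FISH spots in three dimensions. Choose the lowest dose where the matched fractions of both plateau.

For expression, electroporate triplicates identically with no probe, that dose and 4.8 µM. Compare mRNA by quantitative RT-PCR at the readout time and 24 hours.

A student asks, "Why would the RNA go up, and do we need to know before starting?"

The cause is unknown. Bound probe might stabilize the transcript, or heavy loading might act without binding. The no-probe comparison catches either. Count at 5 hours with the chosen dose if expression is unchanged. Otherwise lower it and recheck both, and use FISH in beacon-free cells if no dose passes.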